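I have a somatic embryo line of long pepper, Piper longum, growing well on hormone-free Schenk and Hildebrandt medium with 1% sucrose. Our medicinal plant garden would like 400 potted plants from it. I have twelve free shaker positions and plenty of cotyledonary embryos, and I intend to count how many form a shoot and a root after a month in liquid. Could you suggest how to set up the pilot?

Most people would raise the sucrose to 3% and count rooted plantlets. In the related black pepper, that gives respectable counts but weak taproots, and about half the plantlets die during hardening. Converting in 3% glucose gives thick roots and almost complete survival. That evidence is narrow, and some species prefer sucrose or maltose, so test your line.

1. Prepare hormone-free liquid medium at pH 5.8 with either 30 g/L sucrose or 30 g/L glucose, using at least three flasks each. Leave your multiplication medium alone.
2. Shake about 50 mg of embryos in 50 mL per flask at 25°C under 16-hour days, renewing the medium on day 15.
3. Around day 30, record conversion, taproot thickness, branching and glassiness.
4. Pot both groups in equal parts sand and potting soil, cover them with moistened clear bags for 15 days, and count survivors once they have adjusted to open air.

Choose the sugar with the higher product of conversion and survival fractions. Divide 400 by that product to find how many embryos you need.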